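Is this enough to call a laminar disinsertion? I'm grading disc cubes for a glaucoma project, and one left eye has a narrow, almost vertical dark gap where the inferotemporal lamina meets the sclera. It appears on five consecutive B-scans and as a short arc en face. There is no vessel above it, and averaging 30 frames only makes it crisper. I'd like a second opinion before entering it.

**Best answer:** Not yet. Your checks address noise and vessel shadows, but a birefringence artifact can pass all of them. Scleral collagen alters the polarization of the light, and an ordinary OCT detects only the component that matches its reference beam. Intact tissue can therefore produce just the band you describe. The deciding test is whether it survives polarization-independent imaging.

1. Ask the manufacturer whether your unit has polarization-diversity detection, meaning two orthogonal channels. A swept source does not imply it. If necessary, take a dense volume of this eye on a unit that has it.
2. With the reference power balanced between channels, use the complex signals E1 and E2 to make two images. |E1 + E2|² behaves like ordinary OCT, while |E1|² + |E2|² is polarization-independent.
3. If shadows hide the lamina, convert both using μ = ln(1 + I/S)/(2Δ). Here I is linear pixel intensity, S is the summed intensity below that pixel, and Δ is axial pixel spacing. This attenuation conversion will not remove a birefringence band.
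4. Find your inferotemporal gap in the |E1 + E2|² image first. Otherwise you might think it had vanished when you were simply on the wrong slice.
5. Open the identical slice in the polarization-independent image. If tissue fills the gap, it was an artifact. If it stays dark and shadowing is excluded, that supports disinsertion. Confirm on the two en face views.

If you can't get such a scan, name your device and enter: "Peripheral hyporeflective gap suggestive of a focal defect; birefringence artifact could not be excluded." Tally edge gaps separately from central holes, and see whether your project's conclusions hold when some edge gaps are reclassified.

A change with beam angle or on another machine would raise suspicion, although that check is unvalidated and an unchanged gap proves nothing. Your gap may well be real, as most seem to be, but the evidence on how often this happens is thin.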